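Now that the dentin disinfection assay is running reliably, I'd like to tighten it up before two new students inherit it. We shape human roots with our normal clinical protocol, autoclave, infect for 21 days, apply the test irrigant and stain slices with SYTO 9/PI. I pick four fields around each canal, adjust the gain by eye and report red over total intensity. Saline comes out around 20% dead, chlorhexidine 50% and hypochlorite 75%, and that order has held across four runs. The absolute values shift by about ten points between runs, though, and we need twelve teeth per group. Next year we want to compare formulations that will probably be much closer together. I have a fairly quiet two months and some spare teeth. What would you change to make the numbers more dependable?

I'd stop adjusting the gain by eye first, because it directly changes your ratio and could explain much of the drift. Set laser power, gain and pinhole on untreated and heat-killed specimens, scan sequentially without saturation and save the settings. Include both controls and a fluorescent reference slide in every run.

Then drop any hypochlorite from shaping. Especially with EDTA, it can erode dentin so it stains red without bacteria, inflating percent dead in every run. Use saline, then sonically activated 17% EDTA and an ultrapure water rinse, and confirm that the tubules still colonize.

Your hypochlorite group may still read high. The size of that bias is uncertain, so take about three sterile spare roots per irrigant through the whole protocol, imaging before and after staining. At 63x, look for rings or haze. If present, measure only segmented cells, or use culture if you can't separate them. Either way, report live biovolume too, since dissolved cells vanish from percent dead.

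Next, fix the fields at 12, 3, 6 and 9 o'clock, with 12 buccal, at set root levels and depths, with samples coded. Standardize the inoculum, irrigant neutralization and time from staining to imaging. Put every treatment in every run, pair halves of the same tooth where possible, and analyze by tooth with run as a block.

Finally, have both students test a chlorhexidine dilution series over three runs, alongside plate counts. That shows the smallest difference you can resolve and how many teeth you'll need. If tooth variation still dominates, switch to standardized dentin blocks, several per tooth.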